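A tiny balloon of stained material sometimes clings to a pollen grain. It is probably leaked cytoplasm, but a counting program takes it for another viable grain. Varieties prone to these balloons get flattering scores, and repeat slides agree.

Microbiologists meet a larger impostor. In cultures ravaged by viruses, bacteria incapable of making biofilm can collect into masses that imaging reports as biofilm anyway. In both fields, a measurement can be repeatable while including the wrong things, because nothing checks what they are made of.

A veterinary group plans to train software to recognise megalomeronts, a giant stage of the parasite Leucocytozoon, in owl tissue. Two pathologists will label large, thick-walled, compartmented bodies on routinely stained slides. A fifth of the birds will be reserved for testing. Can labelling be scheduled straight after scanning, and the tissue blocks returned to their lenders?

The labels will depend wholly on appearance, so any mimic will enter both training and test sets. Here the balloon or bacterial mass has its equivalent in a blood vessel full of ordinary meronts, a much smaller stage. Together they can look like one megalomeront 300 µm across. The software could learn to overcall megalomeronts and still pass its test, and no size limit would cure it.

Keep the blocks, and schedule a test of each supposed capsule before labelling. Cut adjacent 2 µm sections and stain for smooth muscle actin, which marks vessel walls. Have the pathologists also seek lining cells, red cells in the cavity, and branches. Label clusters where these agree, label megalomeronts where one host cell contains the parasite and a giant nucleus, and withhold unresolved objects from training.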